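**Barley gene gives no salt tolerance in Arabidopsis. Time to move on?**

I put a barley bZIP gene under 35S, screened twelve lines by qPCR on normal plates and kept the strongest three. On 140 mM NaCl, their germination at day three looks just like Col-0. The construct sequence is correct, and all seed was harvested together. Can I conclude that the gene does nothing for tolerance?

**Best answer:** Not yet. Salt can deplete a 35S-driven transcript and mask real protection. How often is unknown, so check yours. Sow all twelve lines and Col-0 with and without 140 mM NaCl, three independent pools each, and harvest by day three. Subtract the mean Ct of salt-stable references from the transgene Ct to get ΔCt. Retest the lines with the lowest ΔCt on salt, reporting the fraction retained, 2^−(salt ΔCt − control ΔCt). If independent lines drop beyond replicate variation, suspect the construct and call your negative result inconclusive.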